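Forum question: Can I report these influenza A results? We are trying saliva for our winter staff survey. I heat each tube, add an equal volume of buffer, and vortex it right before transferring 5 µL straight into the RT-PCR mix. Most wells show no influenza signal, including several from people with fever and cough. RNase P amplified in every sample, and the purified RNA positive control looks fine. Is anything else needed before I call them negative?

Best answer: Reporting now could label infected people negative. Vortexing lifts particulates that probably inhibit the reaction, raising Ct values. Let the heated, buffered tubes stand upright for at least five minutes, then retest only the upper liquid, without remixing. Even settled samples can lose viral signal while RNase P amplifies normally, so extract RNA or swab symptomatic people who remain negative. The evidence comes from SARS-CoV-2 and differs between laboratories, so check it by spiking individual negative salivas with inactivated influenza virus and testing each both mixed and settled.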